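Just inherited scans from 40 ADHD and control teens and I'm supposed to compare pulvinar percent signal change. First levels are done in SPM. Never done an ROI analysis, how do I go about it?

I'd use an anatomical pulvinar mask and the MarsBaR toolbox for SPM to get one value per teen per condition.

1. Choose your contrast and primary mask before looking at group differences, since picking voxels from those biases the test. Average left and right unless you predict a side.
2. Check that the first levels are in MNI space. Inherited SPM.mat files often point to old folders, which spm_changepath fixes.
3. Combine the pulvinar labels from an atlas such as AAL3 in ImCalc. List a beta image first to set the grid, and use nearest-neighbour interpolation.
4. Overlay the mask on everyone's normalised mean functional, checking coverage and spill into CSF.
5. Import the mask into MarsBaR, load each SPM.mat, extract the data and estimate the model. Request percent signal change using the same event duration for everyone, then subtract your control condition. Do one person by hand before batching. Expect a few tenths of a percent.
6. Plot the values, then compare groups by regression, adjusting for age, sex and mean framewise displacement. Report the difference and its confidence interval.
7. Before stating a difference firmly, check that its direction and rough size hold with individual outlines drawn blind to group, changing nothing else, and report both. In small nuclei the outline can affect groups unequally, though this may matter less for the larger pulvinar.

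Motion is the main trap in ADHD, so set exclusions first, such as mean displacement above 0.5 mm, and find out who took stimulants on scan day.

If you lack the preprocessed time series, average each con image within the mask and report contrast estimates, since these aren't percent signal change.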